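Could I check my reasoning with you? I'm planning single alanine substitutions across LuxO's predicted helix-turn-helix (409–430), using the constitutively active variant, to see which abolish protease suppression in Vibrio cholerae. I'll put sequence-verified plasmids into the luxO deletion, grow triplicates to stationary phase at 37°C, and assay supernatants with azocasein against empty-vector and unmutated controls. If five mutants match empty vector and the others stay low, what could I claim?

Let's draw the chain first. Active LuxO works with sigma-54 to transcribe the Qrr small RNAs, these suppress HapR, and without HapR we get little haemagglutinin/protease. So our unmutated construct should keep azocasein digestion low even in stationary phase, while empty vector gives high activity. This requires functional hapR, which some common strains lack, but a clear gap between our two controls settles that.

Could growth differences give us five false hits? They would have to be large enough to close the whole gap between the controls. Poor growth usually lowers protease, whereas our hits have high protease, so that is an unlikely explanation if final densities are similar.

The more serious question is why each mutant fails. We could have removed a DNA contact, distorted the helix that positions it, or destabilised the protein so that little remains. All three would look like empty vector. Since a helix-turn-helix has buried packing residues as well as exposed ones, structural effects could well account for some of our five. That limits the mechanism we can assign, although the loss of function is real either way.

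So we can claim that alanine substitution at each of those five positions abolishes protease suppression by constitutively active LuxO under these conditions, supporting a functional role for the predicted motif. The other substitutions are tolerated in this assay, though plasmid expression may hide partial defects, and any native alanines remain untested. To say that the five specifically impair DNA binding, we would add an immunoblot for protein abundance and a binding assay with a qrr promoter.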